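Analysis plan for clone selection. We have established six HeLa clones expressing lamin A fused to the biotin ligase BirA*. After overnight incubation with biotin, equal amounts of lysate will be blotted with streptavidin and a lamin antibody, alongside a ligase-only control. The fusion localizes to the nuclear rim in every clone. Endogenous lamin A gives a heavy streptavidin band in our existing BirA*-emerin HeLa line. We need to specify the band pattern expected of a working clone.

Expect a prominent, probably dominant, fusion band, and keep clones that show it together with additional bands absent from the ligase-only control. Confirm its identity by aligning the antibody and streptavidin signals.

This criterion would reject good clones if the bait accepted biotin poorly, because such a bait can stay faint while labeling its neighbors strongly. However, the emerin line shows that lamin A is readily labeled by the same ligase in these cells. The usual expectation therefore applies. In a faint clone, check expression, ligase activity and biotin supply.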